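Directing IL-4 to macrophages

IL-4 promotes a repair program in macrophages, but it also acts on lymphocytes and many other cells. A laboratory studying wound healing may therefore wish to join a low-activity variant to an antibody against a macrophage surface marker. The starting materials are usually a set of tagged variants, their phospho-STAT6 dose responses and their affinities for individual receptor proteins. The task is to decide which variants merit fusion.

First measure how well each variant binds whole cells displaying a complete IL-4 receptor. Leave off the targeting antibody, whose binding would hide the differences. Titrate beyond the concentration that saturates with wild type, detect the common tag by flow cytometry, and subtract the signal from receptor-knockout cells. Favor variants that have lost most of their binding yet activate STAT6 when supplied in excess.

Potency and single-protein affinities are insufficient because receptor assembly has stages. IL-4 ordinarily docks on IL-4Rα before engaging a partner chain. A variant defective only at the partner interface can look badly impaired in both assays while coating cells normally. An antibody mainly supplies docking, so it has little to offer such a variant.

This reasoning is borrowed from a small body of IL-12 work, and IL-4 may behave differently. Test it by making marker-specific and irrelevant-antibody fusions of both a poor binder and a normal binder. For each pair, divide the irrelevant fusion's EC50 by the specific fusion's. Accept a large quotient as rescue only if it disappears on cells lacking the marker.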